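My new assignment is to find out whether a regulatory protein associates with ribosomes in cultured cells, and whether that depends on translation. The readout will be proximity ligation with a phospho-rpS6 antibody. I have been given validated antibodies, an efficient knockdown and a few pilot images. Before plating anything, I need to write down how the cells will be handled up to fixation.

My first instinct is to lock everything in place with an irreversible inhibitor. But the drug holds the ribosome, and my protein may stay only while translation is running. Emetine or a long, heavy dose of cycloheximide can diminish the signal and bring on eIF2α phosphorylation, which signals an initiation block. I could end up imaging a state I had created, so the pretreatment is my most important decision.

First, I'll include cells given only vehicle. Fixative can capture the association unaided, and everything else will be judged against these cells.

Second, my stabilizing condition will be 15 minutes of cycloheximide at 100 µg/ml and 37 °C, with fixative ready to go. I expect about as many dots as with vehicle.

Third, I'll address translation dependence with two more groups, one given puromycin and one given 200 µg/ml cycloheximide for a full hour. If the protein needs active translation, both should lose much of their signal.

Fourth, I'll lyse parallel wells and measure phosphorylated over total eIF2α. I'll also probe my protein, phospho-rpS6 and total rpS6, so that I don't mistake a change in antibody targets for a change in proximity.

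Fifth, I'll convert dots per cell into the fraction retained, (drug − knockdown)/(vehicle − knockdown). I'll adopt the short treatment only if this is around one and eIF2α phosphorylation hasn't climbed. If it fails, I'll go shorter, go lower or fix untreated cells.

Finally, I'll run sucrose gradients, looking for the protein in polysome fractions after gentle cycloheximide and for its departure after puromycin.

I should remember that this guidance generalizes from a single RNA-binding protein. A factor recruited to stalled ribosomes could do the opposite. My design also won't tell me whether dose or time matters more, or whether eIF2α phosphorylation itself drives any loss.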